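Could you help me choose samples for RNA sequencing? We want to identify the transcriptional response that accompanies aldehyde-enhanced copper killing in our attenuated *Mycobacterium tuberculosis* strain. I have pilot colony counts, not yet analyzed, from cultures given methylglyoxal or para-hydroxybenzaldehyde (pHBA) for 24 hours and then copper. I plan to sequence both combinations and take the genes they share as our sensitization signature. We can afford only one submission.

Your counts were produced by a particular order of exposure, and changing that order can reverse an aldehyde's effect. A 24-hour pretreatment makes pHBA a sensitizer, whereas simultaneous pHBA appears protective. Methylglyoxal sensitizes when delivered with copper and protects when delivered ahead of it. Your proposed signature could thus be the overlap between sensitized and protected cells.

That pattern comes from one virulent laboratory background, with little evidence on the protective side, so establish it in your strain before paying for sequencing.

1. The day before copper, seed about 200 µL per well of washed, declumped cells at an OD580 of 0.08 in Sauton's medium.
2. Assign each aldehyde an early arm and a simultaneous arm, and dose the early arms now. Start with 1.2 mM pHBA and a freshly diluted methylglyoxal dose you have shown to be nontoxic.
3. Twenty-four hours later, add a CuSO4 series centered near 30 µM, and dose the simultaneous arms. Keep the series in every repeat, because partial killing shifts between runs.
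4. Include untreated, aldehyde-only and copper-only wells for both timings, all matched for time in Sauton's.
5. Incubate for 10 days at 37°C, then plate from neat to about 10⁻⁶ to capture either outcome.
6. Score each timing and copper dose as I = log10(combination / aldehyde only) − log10(copper only / untreated). Sensitized cultures score below zero, and protected cultures score above it. Where counts fall below detection, record a bound.
7. Accept a condition only if its aldehyde control is unaffected, its copper control is countable and its sign repeats independently.

Then sequence the conditions that reliably sensitize, each with its own matched controls and its timing in the sample name. I would expect these to be early pHBA and simultaneous methylglyoxal. If early methylglyoxal protects your strain and funds remain, analyze it separately. It might induce aldehyde or copper defenses, although that remains unproven.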